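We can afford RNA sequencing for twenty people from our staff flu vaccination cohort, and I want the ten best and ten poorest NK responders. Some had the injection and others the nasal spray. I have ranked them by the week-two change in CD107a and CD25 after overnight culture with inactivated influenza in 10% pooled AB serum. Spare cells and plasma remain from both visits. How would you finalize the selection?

Rebuild the ranking before you sequence, because it may be mostly noise. Adult serum pools contain anti-influenza IgG that already supports CD107a and CD25, so neither moves much after vaccination when serum is fixed. CD25 also says little about T cell help, since it relies on IgG and type I interferon with no detectable need for IL-2. Rank cellular responses on IFN-γ instead.

1. Split a batch-tested serum lot. Run one portion through protein G Sepharose, sterile-filter it, and confirm by ELISA that influenza IgG falls by roughly 95–98%.
2. Thaw each person's visits together and rest them for 4–6 hours without cytokines.
3. Plate 200,000 cells per well in 10% intact or depleted serum, with and without antigen. Add anti-CD107a immediately, add monensin and brefeldin A at 15 hours, and harvest at 18.
4. If pilot signals are weak, supplement with 12.5 pg/ml IL-12 and 10 ng/ml IL-18, including cytokine-only controls.
5. Subtract matched controls. Score each person as week-two minus baseline IFN-γ within one medium. Intact minus depleted estimates what IgG contributes.
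6. Select within cytomegalovirus serostatus groups, and examine CD57 subsets. Seropositive people gain little antigen-induced IFN-γ, so your sequencing could otherwise just compare carriers with noncarriers. Include wells with 5 ng/ml IL-12 plus 50 ng/ml IL-18, where their enhancement appears.
7. Build a separate antibody score from CD107a, using each person's paired plasmas on their baseline cells with split antigen for six hours. Keep vaccine types apart, because a rise is plausible after injection but not expected after the spray. See whether it holds at 18 hours or with whole inactivated virus.

Findings are mixed across labs, including the direction of the plasma effect. Before choosing anyone, check that direction, confirm that depletion reduces CD107a and CD25 but spares IFN-γ, and verify that anti-IL-2 reduces IFN-γ relative to isotype.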